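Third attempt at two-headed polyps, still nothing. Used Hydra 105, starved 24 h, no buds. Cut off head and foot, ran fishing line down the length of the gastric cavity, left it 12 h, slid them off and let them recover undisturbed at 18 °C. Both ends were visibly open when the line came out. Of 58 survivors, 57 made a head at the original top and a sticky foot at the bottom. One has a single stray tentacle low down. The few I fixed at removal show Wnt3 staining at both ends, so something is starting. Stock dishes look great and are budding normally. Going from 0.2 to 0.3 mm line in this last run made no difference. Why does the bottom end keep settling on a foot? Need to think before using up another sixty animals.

My best bet is that the regenerating top end is suppressing the bottom. It has the advantage of the original polarity, so it probably establishes an organiser first and then inhibits a second head. Wnt3 at both ends fits, since wounding induces it before fate is settled. I'd cut off the whole top half as soon as the line comes out, to remove the new organiser and give the bottom a head start. Mark one end of the line and thread them all the same way so you know which half to cut.

Test that with 30 animals, recutting 20 and leaving ten as before. Keep the line and timing unchanged, since both ends stayed open and thicker line did nothing. Score daily to day six, counting a second head only if it has a mouth and tentacles, and recording stray tentacles as partial responses. Expect a foot at the bottom even when a head forms beside it. If you can spare a few more, fix them 24 hours after removal. Wnt3 persisting as a tight spot at both ends would tell you much more than the early staining.

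If recutting doesn't help, the lower tissue may be too strongly biased towards foot. Make the bottom cut higher, above the budding zone, so that no peduncle remains. After that, compare with Basel, though strain is a less likely cause because 105 can form ectopic heads at side wounds. Your survival and healthy stocks give no reason to change the culture conditions.

If you simply need two-headed animals, grafting a piece of hypostome into the lower column is the dependable fallback.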